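## XX individuals can look partly male

When you estimate a sex ratio from sequencing depth in an XX/XO species, you usually expect females to give an X:autosome depth ratio near 1 and males near 0.5. Yet females alone can fall far below 1. In PCR-amplified Illumina libraries from single *Strongyloides ratti* infective larvae, which are all XX females, the ratio averages roughly 0.7, a value known from a single dataset. The usual formula would read that as about 60% males.

Results differ between labs, so check this under your own protocol. Whether the deficit extends to pooled samples, other protocols or other AT-rich species isn't established.

Read depth varies with GC content in these libraries, and the *S. ratti* X is about two percentage points lower in GC than the autosomes. GC bias, plausibly from PCR, is the likely reason for the deficit, although mapping problems, assembly problems or a real shortage of X DNA in larvae could contribute.

## Check the female baseline before counting males

Sequence known females matched to your samples for life stage and protocol. Compare X and autosomal depth, both overall and within bins of equal GC content. Do this even if your libraries are PCR-free or your chromosomes have similar GC content.

If females show a deficit, the first thing to try is using their ratio, b, as the baseline. For a pool with ratio R, estimate the male fraction as 2(1 − R/b). Its accuracy in practice isn't established, but the algebra holds whatever the cause, provided both sexes share the bias and contribute equal DNA per individual.

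If you cannot get known females, check how autosomal depth varies with GC, then try predicting b from autosomal windows matched to the X in GC content. This correction is unproven, and any deficit unrelated to GC would still be counted as males.

If you have only summary depths, check for a female baseline from the same species and a similar protocol, and try it provisionally. How well baselines transfer between labs isn't established.

Where you have female data, let them decide. If their ratio is near 1, the usual formula, 2(1 − R), is still right. If their deficit vanishes at matched GC, try the measured baseline, with GC correction as an alternative. If it persists, review the mapping and work from the measured baseline.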